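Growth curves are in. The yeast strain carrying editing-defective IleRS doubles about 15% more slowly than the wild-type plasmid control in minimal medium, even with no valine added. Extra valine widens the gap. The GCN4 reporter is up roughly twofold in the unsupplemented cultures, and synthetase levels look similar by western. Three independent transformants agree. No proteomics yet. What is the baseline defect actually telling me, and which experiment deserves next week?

The baseline defect most likely reflects inadequate isoleucine charging. If your allele is the CP1 aspartate-to-alanine substitution, it can slow charging severalfold as well as disabling editing, though whether that limits growth needs testing. GCN4 induction suggests uncharged tRNA, and equal protein levels don't establish equal activity. Mistranslation from endogenous valine remains possible, and added valine could worsen either problem.

Spend next week on an acid-urea northern for tRNA-Ile, comparing both strains unsupplemented, with valine, and with about 1 mM isoleucine. Extract cold and acidic, include a deacylated marker, and reprobe for an unrelated tRNA.

Selectively reduced charging supports a synthesis defect, especially if overexpressing the mutant restores growth. Isoleucine rescue alone won't decide it, because isoleucine also outcompetes valine. If charging is normal, move to proteomics for valine substitutions, since the northern counts mischarged tRNA as charged.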